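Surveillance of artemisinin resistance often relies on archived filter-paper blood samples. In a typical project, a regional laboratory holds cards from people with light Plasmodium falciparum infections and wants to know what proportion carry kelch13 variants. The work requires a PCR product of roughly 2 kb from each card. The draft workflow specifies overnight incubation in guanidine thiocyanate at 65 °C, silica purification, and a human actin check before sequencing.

Variant frequencies describe only the infections that amplify, so extraction must be corrected first. Overnight lysis can eliminate detectable parasite template from light infections even though actin recovery rises. Limit lysis to two hours for kelch13, and purify at once. Process a low-density parasite spot alongside the samples, and require it to yield the full amplicon, since neither actin nor a short parasite target guarantees this. Support for the timing comes from one laboratory's cultured material, so confirm it on known weak positives before using irreplaceable cards. Report amplification failures alongside the frequencies.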